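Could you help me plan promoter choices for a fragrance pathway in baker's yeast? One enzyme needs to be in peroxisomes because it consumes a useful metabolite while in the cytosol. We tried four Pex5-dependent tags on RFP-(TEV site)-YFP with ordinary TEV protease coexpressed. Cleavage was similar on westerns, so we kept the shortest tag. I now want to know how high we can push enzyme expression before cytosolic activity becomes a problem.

First, image those four reporter strains and choose the tag again from the location of RFP. Your expression ceiling depends on import speed, which the westerns have left open. TEV probably gets carried into peroxisomes on the reporter and cleaves it there, so your chosen tag could be ten times worse at beating the protease and still look the same. Only cleavage ahead of import leaves RFP in the cytosol.

1. Match reporter expression and find a common protease level that gives measurable diffuse and punctate red signal.
2. Segment confocal images on YFP. After background subtraction, divide mean RFP in puncta by mean RFP in cytosol to obtain B.
3. Keep the tag with the largest f = Bv/(Bv + 1 − v). This approximates import before cleavage, with v, the peroxisomal share of cell volume, near 0.0085.
4. Confirm it on your enzyme, since residues just before the signal affect import.
5. Now run the promoter series, comparing the unwanted activity with matched pex5Δ strains, and take the strongest promoter that keeps it acceptable.

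Also check that the metabolite crosses the peroxisomal membrane poorly. Small molecules can enter readily, whichever tag you use.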